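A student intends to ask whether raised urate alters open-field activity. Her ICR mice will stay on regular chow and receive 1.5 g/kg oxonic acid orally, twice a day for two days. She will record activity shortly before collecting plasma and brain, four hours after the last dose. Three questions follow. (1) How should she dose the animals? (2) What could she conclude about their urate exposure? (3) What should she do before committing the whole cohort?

1. She should plan on adding 1.5 g/kg inosine to each dose, with both compounds freshly suspended in saline and delivered at 5 mL/kg. This is one regimen that raises plasma urate in such mice. Her original schedule produces no detectable increase at four hours, so unchanged activity would say nothing about elevated urate.

2. With the pair, she can expect plasma near 120 µM, where the normal human range begins. Tissue urate does not rise with it, so any claim about brain exposure needs her own brain measurements. Groups receiving saline, inhibitor only and inosine only will help reveal whether either compound affects activity by itself.

3. She should compare inhibitor with saline over two days, matching food access and sample handling, and bleed at roughly one, two, four and eight hours. Outcomes are not uniform across labs, and seven days of oral inhibitor does increase serum urate in Kunming mice, accompanied by kidney injury. If her pilot shows enough elevation during the behavioral session, she can leave inosine out. If it doesn't, she should proceed with the pair.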